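Rules modeled on typical successes reject real cases that behave differently. When mapping a membrane complex, for example, requiring two proteins to recover each other in antibody pull-downs excludes true partners. Many come down in only one direction, perhaps because a tag is inaccessible or the complex comes apart.

Similarly, mobile DNA elements sometimes carry flanking sequence with them when they move. Accepting only segments that match one genomic location excludes true events whose sequence also occurs in sibling copies. Both searches dismiss candidates before examining other evidence.

Exercise.

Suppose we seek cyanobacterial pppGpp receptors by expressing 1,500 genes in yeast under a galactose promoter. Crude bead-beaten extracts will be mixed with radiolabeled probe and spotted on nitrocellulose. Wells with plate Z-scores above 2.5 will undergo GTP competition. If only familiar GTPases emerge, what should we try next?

Solution. Everything below one score goes unexamined, so the survivors may merely reflect what that score favors. Selective receptors could be our one-way partners or multiply matching segments. In bacterial lysates, GTP-binding proteins probably mask such receptors. Yeast has many too, so suspect an undercount before concluding that there are none.

Here, rereading existing evidence may not suffice. Pilot empty vector, a GTPase and a known selective binder with 100 µM unlabeled GTP, which should suppress the first two and spare the third. If it does, screen all 1,500 extracts with and without it, making competition part of discovery. Score each plate and condition separately, and purify proteins exceeding 2.5 in either.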